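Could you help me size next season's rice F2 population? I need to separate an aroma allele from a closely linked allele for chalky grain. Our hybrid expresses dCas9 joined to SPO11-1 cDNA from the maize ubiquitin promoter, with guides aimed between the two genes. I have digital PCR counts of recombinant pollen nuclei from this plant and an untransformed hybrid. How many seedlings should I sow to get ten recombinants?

Budget for no stimulation yet, because the cDNA fusion is unlikely to function. Rebuild with genomic SPO11-1, introns included, and confirm that it restores fertility to spo11-1 nulls while dCas9 alone does not.

Your pollen counts could also be about half artefact. Rerun both hybrids beside mixed pollen from the two parents, where every recombinant is false. Subtract that rate to obtain r, then sow 10/(2r) seedlings to average ten recombinants. Evidence for stimulation is thin and laboratories disagree, so check r in a pilot F2 sowing.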